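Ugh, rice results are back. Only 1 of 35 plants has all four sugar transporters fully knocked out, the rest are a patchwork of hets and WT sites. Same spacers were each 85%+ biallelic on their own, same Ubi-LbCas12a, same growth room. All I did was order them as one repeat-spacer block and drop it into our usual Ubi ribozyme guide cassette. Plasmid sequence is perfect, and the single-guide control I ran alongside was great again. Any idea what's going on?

My best bet is the switch to a compact array with ribozymes only at its ends, which can edit poorly in stable rice even from its own Ubi promoter. Four sites at 85% should give roughly half your plants as quadruples, so this isn't bad luck. In your single-guide constructs, the ribozymes release a finished guide. Now they only trim the ends of the block, and Cas12a has to recognise and cut each internal repeat. That may yield too little mature crRNA, though the mechanism isn't settled. Neighbouring spacers can also pair with repeats or each other and spoil their folding, even with a perfect sequence.

I'd rebuild with each crRNA between its own hammerhead and HDV ribozymes, four units in tandem under Ubi. That recreates the guides you know work. Keep this cassette separate from Cas12a's, since sharing one transcript tends to give fewer complete knockouts even with individual ribozymes. The insert is repetitive, so assemble it by Golden Gate and check its length in Agrobacterium. Compact arrays do work well in some setups, so check that yours is at fault.

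First, tabulate your existing edits by array position. If one or two internal guides are poor, suspect local misfolding, which reordering may fix. If the first is worst, check that the hammerhead's pairing arm still matches the start of the block. If the last is worst, check the HDV junction and add a closing repeat if there isn't one. Also check that the cassette didn't already supply a repeat that you have now duplicated. If all four are down, poor processing or an unstable transcript is likeliest, with four guides sharing limited Cas12a a distant second.

The quickest direct test is in protoplasts, comparing the current array, the rebuild, each single and a mix of the four singles, with amplicon sequencing after about 48 hours. If the rebuild or mix beats the array, the architecture is at fault. Confirm in about 30 independent T0s, counting those biallelic at all four sites. If all the multiplex versions fall well below the singles, try a more active nuclease, such as intron-containing LbCas12a D156R, and keep callus at 30 to 32°C. Two constructs with two guides each, followed by crossing, are the fallback.

Meanwhile, take seed from your quadruple and from any plants with a knockout allele at all four genes. Their T1s may give you enough independent lines without another transformation.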